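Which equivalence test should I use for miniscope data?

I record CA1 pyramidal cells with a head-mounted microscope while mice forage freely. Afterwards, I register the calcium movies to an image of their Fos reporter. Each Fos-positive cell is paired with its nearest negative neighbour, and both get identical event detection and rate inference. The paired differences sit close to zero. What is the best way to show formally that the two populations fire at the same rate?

Declaring equivalence would mistake equal fluorescence for equal firing. In slices, a spike yields a smaller calcium transient in a Fos-induced CA1 pyramidal cell than in a non-induced one, even though decay times and intrinsic electrical properties are similar. Your near-zero difference therefore hints that the positive cells spike more or pattern their spikes differently. Pairing neighbours cannot cancel a difference that belongs to the cells themselves, and neither can changing microscopes.

Before testing, measure g, the positive-to-negative ratio of integrated ΔF/F per spike. Do this by imaging neighbouring cells under current clamp while triggering set spike counts and bursts, with your own indicator and expression method. Given roughly linear responses, your estimated firing ratio is the foraging ratio of integrated ΔF/F per second divided by g. Build its interval across mice, including the error in g. Then feed your detector the calibration traces with miniscope-level noise, because its threshold may drop more spikes from positive cells.

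Support for this effect is still thin and comes from slices. If you cannot patch, report similar inferred rates and explain why true Fos-positive firing may be higher.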